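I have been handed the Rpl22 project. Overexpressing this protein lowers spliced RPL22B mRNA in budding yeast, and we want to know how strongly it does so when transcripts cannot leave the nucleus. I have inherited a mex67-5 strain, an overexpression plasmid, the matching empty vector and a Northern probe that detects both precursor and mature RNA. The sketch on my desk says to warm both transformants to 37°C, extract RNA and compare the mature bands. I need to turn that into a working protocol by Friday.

An mRNA trapped in the nucleus can be degraded by the nuclear exosome, whether or not a regulator is present. My empty-vector band could therefore fade too, leaving Rpl22 almost nothing visible to repress. I would end up calling a strong effect weak.

So the main change is the strain. I will put both plasmids into mex67-5 rrp6Δ, which lacks a nuclear exosome nuclease, with wild type and each single mutant alongside. I will grow them selectively at 25°C to early log phase, take baseline samples and move half of each culture to 37°C.

Timing comes next. I will pilot the empty vector at 15, 30, 60 and 120 minutes, with an hour as my first guess. Old cytoplasmic message remains at roughly 2^(−t/h), for time t and half-life h, so three half-lives leave an eighth. I cannot simply wait all afternoon, because heat transiently represses ribosomal protein genes and long incubations can deplete spliced RNA even in rrp6Δ alone. I want the earliest point when the old message is mostly gone and I could still measure a severalfold drop.

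I will quantify each band separately against SCR1. Their ratio alone will not measure splicing, since both forms decay. Repression is 1 − S(Rpl22)/S(empty vector), where S is normalised spliced RNA at matched strain, temperature and time. I will set that beside baseline repression, because constitutively expressed Rpl22 is already acting before the shift.

Support for this approach is narrow and qualitative, and other labs report mixed results. I must check that deleting RRP6 raises my blocked control, that Rpl22 lowers it again, and that in situ hybridisation shows nuclear retention in the double mutant. If the target stays abundant in mex67-5 alone, I can skip the deletion. If it stays barely detectable in the double mutant, another nuclease such as Rat1 may dominate, and seeing no repression will tell me nothing.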